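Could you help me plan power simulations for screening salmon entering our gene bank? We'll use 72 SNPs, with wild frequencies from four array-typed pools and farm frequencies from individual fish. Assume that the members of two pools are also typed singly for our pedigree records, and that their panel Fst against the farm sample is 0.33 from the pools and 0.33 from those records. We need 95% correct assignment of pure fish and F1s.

Go ahead with your frequencies unchanged. Pooled salmon data call for a precautionary adjustment when they give higher Fst than individual typing, or when no comparison is possible. Your pedigree fish give the same value both ways at the very markers you'll use.

Generate wild, farm and F1 genotypes, classify them with your intended threshold, and score each class. Include the usual run with populations that weren't used to choose the SNPs. If you reach 95% in both runs, adopt the panel for gene bank screening.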